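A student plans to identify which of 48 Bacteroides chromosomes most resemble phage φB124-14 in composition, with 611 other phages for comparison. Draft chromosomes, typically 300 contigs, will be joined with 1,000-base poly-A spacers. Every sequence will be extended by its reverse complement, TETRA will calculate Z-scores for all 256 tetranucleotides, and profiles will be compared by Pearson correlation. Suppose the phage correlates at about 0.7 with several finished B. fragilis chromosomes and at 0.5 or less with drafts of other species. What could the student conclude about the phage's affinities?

I first want to know how much artificial sequence is being added. Three hundred junctions alone would create only a couple of thousand spurious tetranucleotides, negligible in a chromosome of roughly 5 Mb. But the spacers add about 300,000 bases of pure A, around 6% of the genome, and the reverse complement adds as much T.

Would the Z-scores absorb that? TETRA predicts each tetranucleotide from its constituent trinucleotides and central dinucleotide, so expected AAAA is the AAA count squared divided by the AA count. As a rough estimate across both strands, I'll take one million AA, 350,000 AAA and 120,000 AAAA, which is close to expectation. Adding 300,000 to each gives 420,000 observed AAAA against 325,000 expected, a Z-score in the hundreds. The altered expectations also make words such as AAAC and GAAA look severely depleted, and words such as CAAG enriched. The same happens for T, so about thirty of the 256 scores are badly distorted.

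Pearson correlation is sensitive to such extremes. To drag 0.7 down to 0.5, unrelated variation only has to double the profile's variance. With natural Z-scores typically in the tens, these distortions could readily do that. Worse, only the drafts receive spacers, so assembly status is confounded with species. A draft that truly matched as well as B. fragilis could give exactly the lower value described, and the 611 other phages would not correct this.

I think the student could conclude that the phage resembles the finished B. fragilis chromosomes in composition, but not that it resembles them more than the other species. The apparent preference could be largely or entirely a spacer artefact. I would count words within each contig and its reverse complement, sum the counts, and recalculate the Z-scores, expecting the draft correlations to rise. Inserting 300 identical spacers into a finished B. fragilis chromosome would show the size of the artefact directly.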